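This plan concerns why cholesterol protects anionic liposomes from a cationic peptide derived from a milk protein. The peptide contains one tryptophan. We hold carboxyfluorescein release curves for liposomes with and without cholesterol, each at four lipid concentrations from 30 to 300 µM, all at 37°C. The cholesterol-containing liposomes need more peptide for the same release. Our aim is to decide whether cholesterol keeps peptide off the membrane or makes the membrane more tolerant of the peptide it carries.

The customary analysis would plot equally effective doses against lipid concentration and compare the slopes as bound peptide per lipid. Those slopes are only apparent, however good the fits. The accompanying partition coefficients can exceed fluorescence values severalfold. That gap is poorly characterized, so we cannot assume it cancels between compositions.

We will therefore measure binding to each composition in dye-free samples spanning the release assay's concentrations, with identical buffer, temperature and timing. Stirred samples will be excited at 280 nm, and vesicle blanks subtracted. Each emission spectrum will be resolved into two log-normal bands. One keeps the position and width of peptide in buffer, while the bound band varies freely.

Dividing the free-band amplitude by that of a buffer standard and multiplying by the standard's concentration gives free peptide. Loading is then (total peptide − free peptide)/lipid. We will interpolate between conditions, because partitioning may change non-monotonically with either concentration.

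Finally, we will plot release against measured loading. Coinciding curves would support reduced binding alone. A shift toward higher loading with cholesterol would indicate greater tolerance.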